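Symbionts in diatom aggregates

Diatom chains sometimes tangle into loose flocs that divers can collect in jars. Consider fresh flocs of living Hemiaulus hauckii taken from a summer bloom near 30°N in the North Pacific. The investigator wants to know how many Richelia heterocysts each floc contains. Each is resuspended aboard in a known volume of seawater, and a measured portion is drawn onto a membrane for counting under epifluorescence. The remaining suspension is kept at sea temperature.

The calculation needs two preparations. The membrane gives the number of diatoms, but it may reveal almost none of their symbionts. Richelia in this host can lack its familiar orange fluorescence, and its red signal is lost among chloroplasts and interference from the filter.

First, scale the membrane's host count to the whole suspension. Next, transfer living chains from the remainder to seawater on a glass slide. Count cells from many chains before lightly squashing them to spread their contents. Under optics admitting red emission, recognise Richelia by its form, a trichome with a terminal heterocyst, and record colour and heterocyst number. An undispersed cell cannot be declared empty, and unreadable cells are reported separately.

Heterocysts per floc equal hosts per floc × the positive fraction of scored hosts × mean heterocysts per positive host.

The red symbionts are known from regional bloom observations, and their cause is unresolved. For flocs, check by viewing the same material on a membrane, intact on glass and crushed. Measure the ratios in the flocs themselves, since they may differ from those of free chains.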